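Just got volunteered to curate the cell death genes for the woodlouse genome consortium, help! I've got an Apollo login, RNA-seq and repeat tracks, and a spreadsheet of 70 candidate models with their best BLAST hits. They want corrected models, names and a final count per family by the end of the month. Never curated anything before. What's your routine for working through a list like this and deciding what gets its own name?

Work one family at a time, fixing structures first and naming last, from a tree. Best BLAST hits suggest a family but don't establish orthology. Budget 30 to 60 minutes per model, start with an easy, well-expressed gene, and reserve the last week for names.

1. Get the consortium's naming rules, then collect reference proteins from Drosophila, human and crustaceans such as Daphnia and Hyalella.

2. Run the candidates through InterProScan to confirm the defining domains. Search the assembly with tblastn or miniprot too, since your list may miss genes.

3. In Apollo, drag each model into the user annotation track and compare every junction with spliced RNA-seq reads. Check starts, stops and splice sites, and look for fused neighbors or split genes. Where expression is low, rely on protein alignments.

4. Realign the edited protein to its references. Missing domains or large insertions often mean a wrong exon. Be wary of coding exons overlapping transposons.

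5. Check apparent duplicates. Distinct flanks and normal genomic depth support separate loci, while a near-identical copy on a short contig at half depth is probably an allele. Ask the assembly team for coverage. Near-identical copies sharing flanks at normal depth may sit in a segmental duplication or, particularly for IAPs, a large integrated DNA virus. Introns and intact domains don't exclude a virus, so check the repeat track and look nearby for viral polymerase, capsid or envelope genes. If you find them, ask the team to reconstruct the element, compare its copy number with your gene count and confirm which models lie inside it.

6. Align each family's shared domains with MAFFT and build a tree in IQ-TREE with 1,000 ultrafast bootstraps, treating 95 or above as good support.

Each distinct host locus gets its own name, while isoforms, alleles and pieces of one gene share one. Clear one-to-one orthologs take the established name, and lineage-specific duplicates take suffixes. Unresolved genes get a family name and a neutral identifier. Expect that for caspases and IAPs, and avoid numbers that imply orthology, such as caspase-3.

Log coordinates, edits, evidence and status in your spreadsheet as you go, and flag anything still unclear after an hour for the coordinator. Report complete genes, partials and pseudogenes separately for each family, checking frameshifts against raw reads before calling a pseudogene. Record any virus-borne copies outside the host totals. List missing genes as "not found in this assembly."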